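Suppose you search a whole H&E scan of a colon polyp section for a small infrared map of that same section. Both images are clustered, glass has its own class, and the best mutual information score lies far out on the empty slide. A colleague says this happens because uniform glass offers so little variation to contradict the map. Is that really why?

That explanation is only a possibility. Mutual information (MI) ignores label meanings, which permits tissue on glass to count as agreement, but why background wins is unsettled.

You can proceed without settling it. Label background 0 in both images and use restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), which softly penalizes tissue–background pairings. Here m and b are the fractions of pixels that are background in exactly one image and in both. Keep one logarithm base, dropping the last term when b = 0. Search again with α = 0.25 and take the maximum.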